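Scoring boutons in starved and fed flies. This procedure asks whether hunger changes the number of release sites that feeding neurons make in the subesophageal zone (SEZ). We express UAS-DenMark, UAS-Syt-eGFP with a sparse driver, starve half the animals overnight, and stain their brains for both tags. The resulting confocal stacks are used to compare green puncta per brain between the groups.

This reporter can stain the SEZ green regardless of driver, so reproducible puncta may not be release sites. The evidence is thin, so test our stock.

1. Cross it to flies lacking Gal4, to expose reporter background.
2. Feed or starve, stain and image those progeny with the experimental groups, so that intensities are comparable.
3. Count only puncta that clearly exceed the control range and follow membrane-mapped branches in single sections, because real terminals can coexist with background.
4. Withhold claims about SEZ output until then, since replicates all share the reporter.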